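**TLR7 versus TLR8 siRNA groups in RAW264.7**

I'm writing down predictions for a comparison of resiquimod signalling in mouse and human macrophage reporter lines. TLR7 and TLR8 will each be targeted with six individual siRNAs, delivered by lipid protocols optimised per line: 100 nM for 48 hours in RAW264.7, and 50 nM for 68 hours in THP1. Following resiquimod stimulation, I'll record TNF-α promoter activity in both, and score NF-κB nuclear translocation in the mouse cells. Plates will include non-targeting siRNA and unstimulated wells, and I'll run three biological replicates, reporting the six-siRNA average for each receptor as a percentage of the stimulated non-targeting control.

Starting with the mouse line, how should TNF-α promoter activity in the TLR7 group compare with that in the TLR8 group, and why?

TNF-α promoter activity should be clearly lower in the TLR7 group. Expect it to fall well below the stimulated non-targeting control, while the TLR8 group stays near 100%.

The reason is that mouse macrophages sense resiquimod essentially through TLR7. The compound activates both TLR7 and TLR8 in humans, but mouse TLR8 responds very poorly to it on its own. Depleting TLR7 in RAW264.7 therefore weakens signalling through MyD88 to NF-κB and the MAP kinases, which drive the TNF-α promoter. Depleting TLR8 leaves that route intact. NF-κB nuclear translocation should follow the same pattern.

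One could wonder whether unequal knockdown might set the ranking instead. That would matter if both receptors carried a substantial part of the signal, but here even complete removal of TLR8 should cost little. Knockdown efficiency mainly determines how far the TLR7 group drops. To erase the difference, the TLR7 siRNAs would have to fail more or less as a set, which is unlikely with six separate sequences and delivery optimised for this line.

The TLR7 average will probably remain above the unstimulated wells, because siRNA leaves some receptor behind and the mean includes the weaker sequences. For your prediction, write that TLR7 knockdown substantially reduces the resiquimod response in RAW264.7, and TLR8 knockdown has little or no effect.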